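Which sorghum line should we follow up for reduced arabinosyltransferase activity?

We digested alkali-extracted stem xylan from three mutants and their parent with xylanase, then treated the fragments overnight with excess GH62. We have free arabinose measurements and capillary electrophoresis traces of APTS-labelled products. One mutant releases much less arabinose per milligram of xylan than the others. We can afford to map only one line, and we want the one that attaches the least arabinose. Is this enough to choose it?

Best answer: Not yet, because that mutant might attach just as much arabinose but space it differently. GH62 can leave a single arabinose in place when the next xylose carries arabinose or glucuronic acid, even overnight with excess enzyme. GH51 can still remove it. Your ranking could therefore send you after a line with more clustered side chains.

1. For any assigned fragments, list each side chain's linkage, any cap, and the decorations on both neighbouring xyloses. Predict GH62 cleavage for isolated, uncapped arabinose. For crowded arabinose, predict an unmoved peak and little release.
2. Split each line's fragments into untreated, GH62 and GH51 aliquots. Give both enzymes a control substrate with isolated arabinose, so you can recognise an inactive preparation.
3. Compare each digest with its untreated aliquot, since branched fragments do not run according to sugar count. A peak moved by both enzymes suggests isolated arabinose. One moved only by GH51 suggests crowded arabinose.
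4. If neither moves a peak, arabinose may be absent or capped. Try a GH3 xylosidase known to remove xylose caps, then repeat the digestion. Crowding might block GH3 too.
5. Check that fully debranched products run with the expected linear standards, remembering that acidic fragments also need their glucuronic acid removed. Use tandem MS or NMR for any claim about position or linkage.

Now rank the lines again using GH51 release, and check the ranking against arabinose-to-xylose ratios after acid hydrolysis. If the deficit persists, your mutant is a reasonable candidate. If it disappears, altered spacing is a better explanation than reduced attachment.

This behaviour rests on qualitative evidence from few enzymes and short fragments, and findings differ between labs. Try your own pair on known isolated and adjacent substitutions before spending the mapping budget.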